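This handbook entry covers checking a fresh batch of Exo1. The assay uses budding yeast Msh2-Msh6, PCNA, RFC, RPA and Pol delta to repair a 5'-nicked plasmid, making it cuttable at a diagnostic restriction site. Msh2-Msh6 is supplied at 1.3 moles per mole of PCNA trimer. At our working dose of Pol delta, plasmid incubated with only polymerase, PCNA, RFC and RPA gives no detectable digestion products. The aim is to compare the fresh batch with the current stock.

1. Use the polymerase-only lane as the blank. That choice misleads when abundant Pol delta makes flap-bearing product by strand displacement, which Msh2-Msh6 suppresses through PCNA until nuclease restores yield. Our dose produces no such background, so there is nothing to suppress.
2. Run matched dilutions of both Exo1 batches in complete reactions, with the usual no-nuclease control, so that only the nuclease varies.
3. Digest, confirm both fragment sizes, and subtract the blank as usual, because it represents every lane.
4. Compare cut fractions below saturation, where yield reflects activity.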